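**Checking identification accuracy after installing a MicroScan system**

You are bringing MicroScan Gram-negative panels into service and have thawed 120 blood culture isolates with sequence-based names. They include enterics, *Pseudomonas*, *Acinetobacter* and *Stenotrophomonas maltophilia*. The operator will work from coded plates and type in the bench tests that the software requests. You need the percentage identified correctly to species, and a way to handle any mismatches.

**Fault to anticipate.** *S. maltophilia* may be reported as another non-fermenter although every well has reacted correctly. Some oxidase products read this species as positive where others read it as negative, and the typed result forms part of the biotype code. Passing the usual controls does not exclude this, because their reactions are clear-cut.

**Before running panels**

1. Get oxidase products from two manufacturers.
2. Test both on *Pseudomonas aeruginosa*, *Escherichia coli* and, most importantly, several confirmed *S. maltophilia* isolates. Aim for ten or more from outside your 120. Sample the same overnight blood agar culture for both products, and observe each one's reading time.
3. Choose the product that reads *S. maltophilia* as negative and still detects the positive control. Save any discordant isolate to check new lots.
4. Agree now that the better-verified product settles disagreements. Log both readings, and never take the entry from the sequence-based name.
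5. If you must use a product that gives unexpected positives, confirm all its positives with the other, so the operator stays blinded.

**When a non-fermenter is misnamed**

1. Test oxidase with the second product before using another panel. Repeating with the original product cannot expose its bias.
2. Recalculate the biotype with the new reading, leaving the wells unchanged. If the correct species returns at 85% probability or higher, the oxidase step is the likely cause.
3. Keep a positive that both products give, since some strains really are positive.

**What to report.** List the products, lots and accuracy before and after retesting. Count oxidase-driven errors separately from panel errors.

**Limits.** The evidence is thin, the cause is unknown and these steps have not been validated, so measure how often your own products disagree. The problem has not been reported for other species.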